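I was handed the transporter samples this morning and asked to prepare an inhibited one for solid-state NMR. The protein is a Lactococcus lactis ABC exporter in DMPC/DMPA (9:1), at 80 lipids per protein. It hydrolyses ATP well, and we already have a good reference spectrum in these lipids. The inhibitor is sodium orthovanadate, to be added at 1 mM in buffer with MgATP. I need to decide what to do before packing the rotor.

Do these lipids matter for the dose? They would if I had a hydrophobic inhibitor that reached its pocket through the bilayer. DMPC/DMPA can then mask inhibition at a modest excess, possibly through poor penetration, and I would also titrate in native-like lipids. But vanadate reaches the nucleotide-binding domains directly from water and traps ADP there. It has no need to enter the acyl chains, so I will keep our mixture. I will incubate with vanadate and MgATP as usual, confirm inhibition against an untreated aliquot, and pack the rotor.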